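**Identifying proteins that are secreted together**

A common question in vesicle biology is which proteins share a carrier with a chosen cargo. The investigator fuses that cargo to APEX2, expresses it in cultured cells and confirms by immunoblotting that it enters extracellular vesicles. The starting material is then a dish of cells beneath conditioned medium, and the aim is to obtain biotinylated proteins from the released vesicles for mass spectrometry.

The vesicles in such a dish are scattered through a very large volume. This is the suggested reason why reagents added to the culture can label cells yet leave vesicles blank, even after subsequent concentration. Isolation should therefore precede labelling.

Medium containing vesicle-depleted serum is withdrawn after about 48 hours and cleared (300 × g, 10 minutes; 2,000 × g, 20 minutes). It is concentrated approximately tenfold by ultrafiltration and precipitated with polymer. The intact pellet, handled as gently as a monolayer, receives 500 µM biotin-phenol for 30 minutes and then 1 mM H2O2 for one minute. It is quenched and washed with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lysed in RIPA with quenchers for streptavidin capture. Cells are labelled independently.

The supporting evidence is qualitative, and no minimum vesicle concentration is established. Each preparation should therefore be blotted against a pellet denied peroxide. Proteins enriched over an unlabelled pulldown are candidates for co-packaging, with direct binding left unproven.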